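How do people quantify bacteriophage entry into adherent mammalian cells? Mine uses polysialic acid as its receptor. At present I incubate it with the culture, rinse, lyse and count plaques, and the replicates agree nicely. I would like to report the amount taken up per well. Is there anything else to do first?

Yes, because you are also counting phage bound outside. Acid may hurt cells without removing it all, and some survives proteases.

Displace it with soluble polysialic acid at 1 mg/mL in medium, applied fresh for three five-minute rounds at 37 °C. Follow with five PBS rinses. Always carry matched cells through everything except lysis, and deduct their titer from the lysate's. That deduction should be small; otherwise, add rounds.

Validation is limited, so confirm that cultures loaded at 4 °C, where phage binds without entering, fall to background.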